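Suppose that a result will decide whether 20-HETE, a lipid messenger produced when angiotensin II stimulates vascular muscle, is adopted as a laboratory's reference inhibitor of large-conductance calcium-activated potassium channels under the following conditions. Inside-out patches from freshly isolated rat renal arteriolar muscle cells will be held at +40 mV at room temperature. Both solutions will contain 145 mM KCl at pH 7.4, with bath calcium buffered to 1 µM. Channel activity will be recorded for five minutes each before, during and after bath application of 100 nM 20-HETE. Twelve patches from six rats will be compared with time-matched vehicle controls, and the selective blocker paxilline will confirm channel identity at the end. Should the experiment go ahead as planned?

Current steps across an excised patch give open probability, and a fall during application would be credited to 20-HETE. Will those steps be clear? Symmetrical potassium puts reversal near zero, so a channel of roughly 250 pS passes about 10 pA at +40 mV, well above noise. With 1 µM calcium at that voltage there should be enough activity to see a decrease, and paxilline will confirm which channel carried it.

Could something else produce a fall? Channels can run down after excision, and solvent can alter gating. Both would also appear in the time-matched vehicle patches, while recovery on washout would further distinguish inhibition from drift. A lipid may leave the membrane slowly, but incomplete recovery in five minutes would not undo the vehicle comparison. Nor could 100 nM of a fatty acid appreciably shift buffered calcium. Is the replication thin? Each patch supplies its own baseline, and six rats should reveal the large, consistent effect that a reference inhibitor needs.

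What about the signalling machinery lost on excision? This gives me the longest pause, because 20-HETE can act through kinases in intact muscle, and an inside-out patch loses its cytosol. Inhibition could therefore be weak or absent here even if it occurs in cells. Would that lead to a wrong decision? It would if the question were whether 20-HETE mediates the response to angiotensin II. But the laboratory is choosing an inhibitor for these very conditions. If it needs cytosol, it is unsuitable for that job, and rejecting it would be correct. If it works through the channel or something retained in the membrane, it can serve without the mechanism being settled.

Yes, the experiment should go ahead as planned. I am unsure how much inhibition will appear, but fairly confident that either outcome will answer the question being asked, because the compound is being tested in the same preparation and conditions in which it would be used.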